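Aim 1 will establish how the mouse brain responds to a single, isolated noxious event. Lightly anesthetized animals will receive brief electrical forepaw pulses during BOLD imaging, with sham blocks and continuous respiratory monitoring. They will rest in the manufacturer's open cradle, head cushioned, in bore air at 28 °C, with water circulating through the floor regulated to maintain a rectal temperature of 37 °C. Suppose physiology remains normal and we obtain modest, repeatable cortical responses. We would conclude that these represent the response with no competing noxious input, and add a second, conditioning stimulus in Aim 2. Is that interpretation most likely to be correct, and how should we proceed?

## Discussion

Is the forepaw pulse really the only noxious input? I go through what else touches the mouse. The head is cushioned, so pressure from fixation seems a small concern. A properly placed rectal probe should be mild. Scanner noise is stressful, but it is not a strong candidate for sustained nociception.

What about the warming? The controller holds the rectum at 37 °C. Nothing stated limits the temperature of the floor. An anesthetized mouse makes less heat and loses it readily. In an open cradle, most of its surface faces air nine degrees below its core. The deficit must enter through a small contact area. So the floor has to run warmer than the animal, perhaps by several degrees.

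Could that be enough to matter? Heat nociceptors begin responding in the low forties, and prolonged exposure can sensitize them. The bare paws and tail lie directly on the surface. Air at 28 °C helps, but I cannot count on it to keep the floor below that range.

Would normal physiology reassure me? Only a little. A normal core temperature shows that the heater is working. Steady breathing under anesthesia does not exclude steady nociceptor input. Sham blocks share the same floor, so the subtraction hides it.

What would that do to the results? Sustained heat could recruit diffuse noxious inhibitory controls and dampen the forepaw response. The response could still be modest and repeatable. Aim 2 would then add conditioning to an already conditioned animal and might underestimate its effect.

I would not yet accept the interpretation. I consider background heat a substantial risk, though I cannot establish it without the surface temperature. Before Aim 1, log that temperature at the skin contacts through a full session. Cap it near 38 to 39 °C, supplying any missing warmth through warmer air. Collect the baseline under those conditions, then add the conditioning stimulus.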